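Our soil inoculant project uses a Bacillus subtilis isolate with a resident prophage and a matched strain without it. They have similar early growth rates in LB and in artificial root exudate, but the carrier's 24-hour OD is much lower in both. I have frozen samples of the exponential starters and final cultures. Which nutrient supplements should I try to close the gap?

Check for lysis before adding nutrients. In each medium, record the full curve and calculate 1 − final/peak OD. Run qPCR on starters and final whole cultures, taking ΔCt = Ct(phage) − Ct(chromosome) and fold increase = 2^(ΔCt starter − ΔCt final). Falling OD with a large increase supports induction.

In plain LB, E. coli K-12 carrying the O104:H4 outbreak Stx2a phage can grow normally, then apparently self-induce, ending near 10-30% of parental OD. Yet uninduced 933W lysogens can release no detectable phage, so your Bacillus needs its own measurements.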